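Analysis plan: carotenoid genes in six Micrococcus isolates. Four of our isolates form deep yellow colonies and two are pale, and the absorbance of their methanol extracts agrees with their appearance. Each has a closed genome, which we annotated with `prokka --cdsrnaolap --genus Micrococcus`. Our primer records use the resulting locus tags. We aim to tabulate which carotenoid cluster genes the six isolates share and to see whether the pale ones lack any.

**Input.** We will give antiSMASH the existing GenBank files. Prokka annotations can create false absences under default settings, which discard coding sequences overlapping a predicted RNA, even a doubtful tRNA on the opposite strand. In that case antiSMASH should call genes from the unannotated assembly. Our command included `--cdsrnaolap`, which retains those coding sequences, so fresh gene calling is unnecessary.

**Cluster detection.** For each isolate we will run:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir isolate1_out isolate1.gbk`

**Comparison.** We will match genes by protein similarity and order, keeping the current locus tags. As with any claim of gene loss, we will check each empty cell with tblastn and inspect the DNA between the expected neighbours. This will help us distinguish absent genes from disrupted ones.

**Interpretation.** A gene that is intact in the four yellow isolates but absent or disrupted in both pale ones will become a candidate for complementation. The table alone will not establish the cause of the colour difference.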